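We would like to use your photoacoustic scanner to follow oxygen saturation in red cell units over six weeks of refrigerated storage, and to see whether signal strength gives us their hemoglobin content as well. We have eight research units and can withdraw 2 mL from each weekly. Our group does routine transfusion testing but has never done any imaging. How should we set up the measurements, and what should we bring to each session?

Measure small sealed samples in a fixed tube holder, with co-oximetry as your reference. Saturation should track well. Hemoglobin is harder, because amplitude can flatten at high hematocrit and also changes with cell swelling and lysis. Lysis can lower it at constant total hemoglobin, although normal storage hemolysis, under 1%, should be too little to notice.

Each week, mix each unit gently and withdraw 2 mL aseptically into an airtight syringe, expelling all bubbles. Allow 0.5 mL for scanning, 0.5 mL for co-oximetry and the rest for a blood count and supernatant hemoglobin. Keep samples cold and measure within an hour.

For scanning, use tubing of about 1 mm bore in a water bath at 22 °C, held within half a degree. Let samples equilibrate for five minutes, remix, and record three fills at 750, 800 and 850 nm. The spectral shape gives saturation, while 800 nm gives an amplitude nearly independent of it. Keep geometry and gain fixed, correct for pulse energy and scan a sealed copper sulfate standard each session.

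Bring the labeled syringes, caps, saline, a cool box, gloves, disinfectant, biohazard bags and your reference results. Arrange laser safety training and eyewear beforehand.

Practice first on spare intact cells, calibrating with several saturations and dilutions spanning about 10 to 22 g/dL. If amplitude predicts hemoglobin poorly, use fully lysed, diluted aliquots with matching lysed standards. Saturation often rises during storage as oxygen crosses the bag, so do not mistake that for drift.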